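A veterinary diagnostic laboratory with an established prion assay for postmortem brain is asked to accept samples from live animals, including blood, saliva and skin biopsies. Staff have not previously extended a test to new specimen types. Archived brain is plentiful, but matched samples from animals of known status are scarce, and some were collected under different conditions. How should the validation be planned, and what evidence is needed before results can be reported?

Validate each specimen type as a separate assay, following WOAH guidance, and start with the most promising, probably skin. Agree the intended use and acceptance criteria with your regulator first.

Spike dilutions of archived brain into negative specimens to establish extraction, inhibition, detection limit and repeatability. Spiking cannot establish diagnostic sensitivity, so save the scarce matched samples for a blinded test of the locked protocol. Analyse these by collection conditions, and test anticoagulant and storage effects on split samples.

Before reporting, you need sensitivity and specificity against postmortem status, including preclinical animals and unexposed populations, plus agreement with another laboratory. Even 30 of 30 positives detected gives a lower 95% confidence limit of only about 88%, so begin collecting paired necropsy samples now. Until then, label results as research only, noting that negatives do not exclude infection.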